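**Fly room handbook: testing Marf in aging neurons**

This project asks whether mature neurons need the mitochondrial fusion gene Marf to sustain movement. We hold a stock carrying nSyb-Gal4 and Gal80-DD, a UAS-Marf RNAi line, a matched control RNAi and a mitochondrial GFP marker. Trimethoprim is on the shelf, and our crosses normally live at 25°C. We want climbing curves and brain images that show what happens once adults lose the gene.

Most people would simply add trimethoprim and use the usual incubator. Repression is only partial at 25°C, however, so the flies could emerge already impaired.

1. Vortex trimethoprim into molten food at 50°C to 1 mM (0.29 g/L). The drug stabilizes Gal80-DD. Keep the food covered at 4°C for up to a week.
2. **Rear both crosses on it at 18°C through pupation**, about three weeks. This is the crucial step, probably because cooling lowers Gal4 output enough for Gal80 to contain it.
3. Shift fresh adults to plain food at 25°C to release repression.
4. Test at least five cohorts of 10–15 males per genotype for climbing on day 1, then weekly. An immediate deficit suggests leak, however well they eclosed.
5. Score mitochondrial fragmentation in larvae at both temperatures, with and without drug, then in day-1 and older adults. Reporter brightness and whole-head qPCR can miss leak, and the protocol is not widely validated.
6. Immunostain the reporter on days 1 and 7 to confirm induction. Describe earlier knockdown as reduced, since mild defects can persist.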